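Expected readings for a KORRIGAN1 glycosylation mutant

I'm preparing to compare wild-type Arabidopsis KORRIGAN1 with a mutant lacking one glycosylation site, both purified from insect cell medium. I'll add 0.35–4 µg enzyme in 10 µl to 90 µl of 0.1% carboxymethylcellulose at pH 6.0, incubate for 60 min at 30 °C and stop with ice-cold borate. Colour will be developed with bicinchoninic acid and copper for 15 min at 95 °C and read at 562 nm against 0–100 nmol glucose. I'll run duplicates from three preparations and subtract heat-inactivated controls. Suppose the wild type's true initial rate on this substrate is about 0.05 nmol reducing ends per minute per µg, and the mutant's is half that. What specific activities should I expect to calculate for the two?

Let's start with how much product we make. Over 60 minutes, the wild type gives 3 nmol of reducing ends per µg, so our range yields about 1–12 nmol, and the mutant about 0.5–6 nmol.

Could the top end saturate? For detection, 12 nmol sits well within our 100 nmol standard range. For substrate, we have 90 µg of carboxymethylcellulose, roughly 400 nmol of glucose units, so we cut at most about 3% of the linkages. Carboxymethyl groups block many sites, so we may use a larger share of the cleavable ones, and the highest wild-type point could sag somewhat. But erasing a twofold difference would require both enzymes to approach exhaustion of those sites, which is unlikely at this conversion.

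At the bottom end, 0.5 nmol is small against the polymer's own reducing ends and the protein's reaction with copper. Our heat-inactivated controls contain both, so subtraction leaves extra scatter with little bias.

We should therefore calculate about 0.05 nmol per minute per µg for the wild type and about 0.025 for the mutant, or 50 and 25 nmol per minute per mg. We'll get the best estimates from the linear slope of product against enzyme amount, divided by 60 minutes.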